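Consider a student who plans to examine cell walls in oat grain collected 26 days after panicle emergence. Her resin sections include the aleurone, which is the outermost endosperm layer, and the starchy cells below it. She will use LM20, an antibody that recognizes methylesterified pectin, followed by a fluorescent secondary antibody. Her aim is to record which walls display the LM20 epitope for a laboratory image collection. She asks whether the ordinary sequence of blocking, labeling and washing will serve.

The ordinary sequence is the right one, and the reason lies in the antibody's target. Oat sections of this age do need an alkaline pretreatment when xylan is being mapped with the antibody LM11. In that application, three to four cell layers below the aleurone remain almost unlabeled after the debranching enzyme arabinofuranosidase, yet respond strongly after NaOH. LM20, however, depends on methyl esters for binding. Alkali destroys those esters, so borrowing the xylan pretreatment would remove the very feature the student wants to see.

She should proceed as follows.

1. Mount the sections on adhesive slides and wet them with phosphate-buffered saline (PBS). Set one aside as the customary control without primary antibody.
2. Cover the sections with 1% bovine serum albumin in PBS for 30 minutes to reduce nonspecific binding.
3. Apply LM20 in the same blocking solution at the supplier's recommended dilution. Leave it for at least an hour at room temperature in a humid box, continuing overnight at 4 °C if that is the laboratory's routine. The control receives blocking solution alone.
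4. Wash in several changes of PBS, without letting the sections dry.
5. Apply a fluorescent anti-rat secondary antibody for the recommended time, keeping the slides in the dark.
6. Wash again, add an antifade mountant, and lower a coverslip.
7. Photograph the labeled sections and the control with the same illumination, exposure and gain.

Walls that fluoresce above the control are recorded as displaying the LM20 epitope, and the others as having no detectable label. This is the usual reading of an antibody image, and it is all that the collection requires. The student should keep her sections in neutral buffer and carry out the labeling as planned.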